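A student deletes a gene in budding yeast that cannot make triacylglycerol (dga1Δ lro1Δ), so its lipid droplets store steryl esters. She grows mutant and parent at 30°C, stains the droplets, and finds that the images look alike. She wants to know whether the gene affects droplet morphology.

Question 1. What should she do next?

Answer. Regrow both strains at 37°C for 24 hours, alongside a seipin deletion in the same background, and compare droplet counts and size distributions.

Question 2. Why are her first images inconclusive?

Answer. At 30°C these cells have so few, small droplets that even losing seipin, a central assembly factor, looks mild. Warming raises steryl ester content and droplet number, making that defect pronounced.

Question 3. When is a negative result credible?

Answer. The parent must gain droplets and the seipin control must be clearly abnormal. Even then, other genes may respond differently to warming.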